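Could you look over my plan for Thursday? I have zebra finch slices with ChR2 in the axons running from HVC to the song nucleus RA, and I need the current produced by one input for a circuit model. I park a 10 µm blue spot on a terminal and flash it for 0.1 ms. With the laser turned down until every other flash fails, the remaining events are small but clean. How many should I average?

Change the energy before averaging. Barely activated terminals can give late, jittery, miniature-sized successes, so your model could inherit weights two to three times too small. At each terminal, step upward from subthreshold energy with 80–100 flashes per level. Average successes at the lowest level where their size and the failure rate have plateaued and latency is tight. Rely on your small spot for isolation, confirming that moving it about one diameter abolishes the response. Findings vary between labs and may not transfer to finches, so check whether your successes grow and arrive earlier as energy rises.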